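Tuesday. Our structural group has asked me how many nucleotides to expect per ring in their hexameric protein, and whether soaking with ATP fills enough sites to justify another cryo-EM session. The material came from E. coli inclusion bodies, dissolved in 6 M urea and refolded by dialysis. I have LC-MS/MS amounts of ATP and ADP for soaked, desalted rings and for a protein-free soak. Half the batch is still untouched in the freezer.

These numbers arise when methanol unfolds the rings and releases whatever they hold, regardless of when they picked it up. That may include ATP and ADP from the host, since urea and dialysis do not guarantee empty sites. The protein-free soak cannot show that share, so I could end up crediting the soak with nucleotide that was always there.

The frozen half is therefore what I need most. I will extract some directly, then run replicate soaks with and without ATP, each with a matching protein-free tube, and desalt them identically. For each nucleotide, I will subtract the matching blank and divide by moles of recovered monomer. Multiplying by six gives the content per ring.

The modelers get the soaked value, marked as a lower bound because desalting loses nucleotide. The microscope decision rests on soaked minus unsoaked, which must exceed replicate uncertainty.

I expect only traces in unsoaked rings, although there is too little evidence to assume so. If I find plenty, distinctly labeled ATP will show whether soaking replaces it.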